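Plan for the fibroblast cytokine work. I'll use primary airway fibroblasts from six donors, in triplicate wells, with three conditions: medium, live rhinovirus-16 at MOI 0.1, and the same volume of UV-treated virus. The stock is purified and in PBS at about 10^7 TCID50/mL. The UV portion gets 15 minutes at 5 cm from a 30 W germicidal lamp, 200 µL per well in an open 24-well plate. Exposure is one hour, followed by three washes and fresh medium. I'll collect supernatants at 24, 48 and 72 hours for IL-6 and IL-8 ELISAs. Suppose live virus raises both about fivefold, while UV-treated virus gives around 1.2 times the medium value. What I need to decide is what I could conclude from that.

UV inactivation is best characterized in thin, clear suspensions, and it relies on light reaching every particle. Serum, phenol red and cell debris can shield virus, so I'd first ask whether any of yours survives. Your stock is purified, in PBS, uncovered and only about 1 mm deep, which suits the method well. At 5 cm, that lamp should deliver very roughly several joules per square centimetre, whereas picornaviruses lose a log of infectivity per roughly ten millijoules per square centimetre. Meaningful survival is therefore unlikely. Survivors would also push the UV result towards the live one, so they couldn't create your gap.

The method also assumes that the genome is damaged while the particle stays functional. Your dose is generous enough to alter some capsid protein, so the control may understate what binding alone can do. However, at MOI 0.1, with a one-hour exposure and three washes, input particles are a modest, brief stimulus and an unlikely source of a sustained fivefold rise. This mainly limits what you can say about receptor signalling at higher doses.

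You could conclude that rhinovirus-16 induces IL-6 and IL-8 in these fibroblasts, and that the response requires infectious virus under these conditions, most likely through sensing of replicating viral RNA. The near-baseline UV result also argues against carried-over cytokines or endotoxin as the cause. I'd run the plan as it stands, titrating the UV portion to document inactivation. If you also want to claim productive infection, show that supernatant titres rise above the post-wash level.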